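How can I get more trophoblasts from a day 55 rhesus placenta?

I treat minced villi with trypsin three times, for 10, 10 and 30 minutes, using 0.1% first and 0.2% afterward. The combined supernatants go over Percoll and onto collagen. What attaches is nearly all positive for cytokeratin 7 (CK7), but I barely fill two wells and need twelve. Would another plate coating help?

You are probably discarding your best cells with the leftover villi. Run five more agitated 30-minute rounds in 0.2% trypsin at 37 °C, quench each with serum to 10%, and use that pool instead. Expect many more cells, better attachment and little stroma after Percoll and plating. Early harvests can be less than half pure despite good CK7 staining, because many cells also express vimentin. The cutoff is not firmly established, so co-stain both pools at 24 hours and look for at least 90% CK7-positive, vimentin-negative cells.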